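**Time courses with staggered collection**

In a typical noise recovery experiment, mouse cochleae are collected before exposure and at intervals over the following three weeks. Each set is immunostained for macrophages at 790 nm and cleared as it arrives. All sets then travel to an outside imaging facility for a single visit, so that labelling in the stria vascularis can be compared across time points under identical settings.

Clear and store these specimens in ethyl cinnamate, where both label and background hold steady for several weeks. Use hour-long baths of 20, 40, 60, 80 and 100% ethanol, followed by fresh absolute ethanol overnight. Move the tissue straight into ethyl cinnamate, allow at least one night, and keep it at room temperature away from light. Invert occasionally during dehydration, but never rock, because agitation can split the organ of Corti. Establish beforehand that macrophages can be seen despite the pigment this medium leaves behind.

Dibenzyl ether seems equally suitable because it preserves many dyes. After one to two weeks in it, however, the stria begins to glow nonspecifically at 647 and particularly 790 nm, and may become brighter than the labelled cells. The earliest collections would carry the most background, so storage could masquerade as a biological decline. Identical microscope settings offer no protection. If this solvent is essential, arrange separate visits within a week of clearing each set.

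These intervals rest on one laboratory's qualitative observations. Include specimens lacking primary antibody at every collection, and look for strial brightness that increases with storage.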